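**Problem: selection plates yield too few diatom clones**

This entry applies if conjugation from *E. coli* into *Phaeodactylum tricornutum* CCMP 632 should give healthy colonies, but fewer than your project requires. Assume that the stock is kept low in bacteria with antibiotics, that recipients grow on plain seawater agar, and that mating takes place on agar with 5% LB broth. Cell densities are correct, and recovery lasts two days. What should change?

Colony counts depend on what the recipients grew on before they met the donor. For antibiotic-maintained CCMP 632, growth with 5% LB more than doubles both the harvest and the colonies per cell. Supplying broth only at mating therefore loses over half the attainable colonies, even at the correct cell density.

Grow the next recipients for four days on 1% agar containing half-strength L1 seawater medium and 5% LB, at 18°C with 14 hours of daily light. Keep LB in the mating plates, omit it from selection, and repeat the transfer.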